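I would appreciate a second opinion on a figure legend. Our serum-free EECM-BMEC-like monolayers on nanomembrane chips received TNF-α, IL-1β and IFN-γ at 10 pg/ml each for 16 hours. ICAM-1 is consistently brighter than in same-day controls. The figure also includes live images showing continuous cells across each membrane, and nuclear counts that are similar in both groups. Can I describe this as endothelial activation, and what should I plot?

ICAM-1 brightness reports activation reliably only while the monolayer is still there. With this cocktail and these cells, that becomes doubtful at higher doses, since most barriers fail near 25 pg/ml each and cells are lost from about 50 pg/ml. You used 10 pg/ml and retained full coverage, so the ordinary interpretation holds. Subtract background, average the fields within each chip and divide by the same-day control mean. Plot one point per chip, state the dose and duration, and call it activation.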